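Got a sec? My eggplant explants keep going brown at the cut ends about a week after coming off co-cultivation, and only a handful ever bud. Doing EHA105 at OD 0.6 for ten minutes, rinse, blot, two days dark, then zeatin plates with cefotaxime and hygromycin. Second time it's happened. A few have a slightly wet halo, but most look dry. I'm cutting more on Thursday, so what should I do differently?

Dry browning at that stage most likely means hygromycin is hitting tissue still stressed by infection. On Thursday, preculture the explants for two days, drop the OD to 0.2 to 0.3, and after co-cultivation give them five to seven days on zeatin and cefotaxime before adding hygromycin at about 10 to 15 mg/L.

Keep one inoculated plate and one uninoculated plate off hygromycin. If both stay healthy, selection is the cause, so run a kill curve from 5 to 25 mg/L. If only the inoculated one browns, ease the infection further. If both brown, suspect wound phenolics, and try younger tissue, a fresh blade and weekly transfers.

The wet halos are probably surviving Agrobacterium. Discard those explants, blot thoroughly, and switch to Timentin at 300 mg/L if they recur.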